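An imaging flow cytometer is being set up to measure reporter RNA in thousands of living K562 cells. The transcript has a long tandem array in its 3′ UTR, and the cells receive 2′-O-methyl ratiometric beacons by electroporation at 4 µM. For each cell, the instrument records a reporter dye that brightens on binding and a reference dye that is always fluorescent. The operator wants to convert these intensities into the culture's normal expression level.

Begin with the sources of light. After autofluorescence is subtracted from both channels, the reference intensity tracks total probe. Unbound probe has a reporter-to-reference ratio R, measured at identical settings, so binding contributes:

signal = reporter − (reference × R).

This signal is roughly proportional to N × d(c) × g(c). Here N is the undisturbed transcript number, d is detection efficiency at dose c, and g is the factor by which the probe changes abundance.

Maximizing signal assumes that g equals one. Yet these probes can raise both mRNA and protein, possibly by stabilizing the transcript. Detection can level off around 0.4-0.8 µM, while g can rise from about 1.6 µM in susceptible lines. At 4 µM, extra brightness could therefore be extra RNA. Those boundaries rest on limited evidence, so determine d and g separately.

1. To assess d, electroporate doses from about 0.05 to 5 µM, fix at 5 hours, and perform single-molecule FISH against the coding region.

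2. On a microscope, locate spots independently in each channel in three dimensions, then match them. Calculate matched/FISH spots, which exposes missed transcripts, and matched/beacon spots, which exposes unconfirmed detections.

3. Find where agreement levels off, using two-color FISH on the same transcript as the practical ceiling.

4. Notice that FISH also sees N × g(c) transcripts, so g cancels out of the agreement. Estimate it instead as g = mRNA with probe / mRNA after probe-free electroporation, using quantitative RT-PCR. Form the same ratio for protein by flow cytometry. Do both at 24 hours and at the planned readout.

5. Choose the lowest plateau dose at which both ratios stay at one within experimental error.

Acquire data between 30 minutes and 5 hours after loading, because detection is poorer by the next day. The corrected intensity remains semiquantitative, so check it against spot counts.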